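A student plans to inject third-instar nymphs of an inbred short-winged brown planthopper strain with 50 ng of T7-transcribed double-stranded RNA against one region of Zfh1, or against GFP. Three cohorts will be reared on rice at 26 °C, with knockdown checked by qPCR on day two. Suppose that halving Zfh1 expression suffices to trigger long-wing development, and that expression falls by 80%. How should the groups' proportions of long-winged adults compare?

An 80% fall leaves Zfh1 at 20% of normal, well below your 50% threshold, so what matters is whether it stays there while wing form is being decided. At 26 °C, third-instar nymphs are roughly seven to ten days from adulthood, and the wing pads remain responsive into the later instars. Silencing that is established by day two arrives in time.

The RNA could in principle run out or be diluted by growth. Assuming a length of about 500 base pairs, 50 ng is roughly 0.15 pmol, or 10¹¹ molecules. Even spread over a million cells, that is about 100,000 copies each, against perhaps tens to hundreds of Zfh1 transcripts per expressing cell. Degradation and incomplete uptake will take a large share, and the nymph will grow severalfold, but injected RNA gives strong, systemic and persistent silencing in this species. Expression would have to rebound 2.5-fold before commitment to undo the effect, which is unlikely in most animals. The dose is also ordinary for this insect, and the GFP group puts a similar load on the silencing machinery.

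I also considered silencing of unintended genes, which the GFP control cannot exclude. That would generally need a near-perfect match of about 20 bases, and any one matching small RNA would be a minor part of the diced pool. To change the prediction, it would have to block wing growth or kill the nymphs switching form, and nothing suggests either. Since the Zfh1 loss is sufficient by your premise, an off-target effect isn't needed to explain long wings. A second, non-overlapping fragment would help if you later need to prove specificity.

You should see a much higher proportion of long-winged adults after Zfh1 knockdown in all three cohorts, probably a large majority of survivors, while the GFP group stays almost entirely short-winged.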